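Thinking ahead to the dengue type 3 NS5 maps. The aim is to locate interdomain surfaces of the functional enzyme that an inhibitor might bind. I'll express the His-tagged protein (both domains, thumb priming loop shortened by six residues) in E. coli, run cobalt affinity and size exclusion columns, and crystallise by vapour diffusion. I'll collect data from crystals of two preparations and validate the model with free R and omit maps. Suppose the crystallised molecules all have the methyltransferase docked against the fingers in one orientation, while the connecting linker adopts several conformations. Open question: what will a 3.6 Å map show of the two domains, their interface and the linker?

The shortened priming loop stands out, since the aim is to describe a functional enzyme. This loop projects from the thumb into the active site and supports de novo initiation. Trimming it can impair that step, but it leaves the catalytic palm motifs intact and is generally compatible with elongation of primed RNA. To mislead me here, it would have to alter the fold or the docking of the methyltransferase. The loop lies inside the polymerase, away from that contact on the outside of the fingers, so neither is likely. The construct suits this purpose.

At 3.6 Å, both domains should have interpretable density, because they hold one relative orientation throughout the crystal. Helices, sheets and most of the backbone should be traceable, showing the methyltransferase beside the fingers, palm and thumb. Bulky side chains will help set the sequence register, while many smaller or exposed ones will be poorly defined.

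The interface should also be ordered. I should be able to identify the contacting segments, estimate the buried area and locate adjacent grooves, although exact rotamers, hydrogen bond geometry and waters will be beyond this resolution.

The linker density will be averaged over its several conformations, so it will be weak, broken or absent, including in omit maps. I will leave unsupported residues unmodelled. The resulting model should show two well-placed domains, probably with a gap in the connecting chain, and an interface clear enough to nominate candidate inhibitor sites.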